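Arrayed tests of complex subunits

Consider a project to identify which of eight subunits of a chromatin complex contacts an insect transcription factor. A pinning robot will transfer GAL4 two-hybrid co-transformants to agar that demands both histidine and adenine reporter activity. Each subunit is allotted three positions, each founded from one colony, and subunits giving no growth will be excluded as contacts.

Allot about 100 positions, each from a separate colony, to any subunit you intend to exclude, and as many to each of its two empty-vector controls. A real interaction can register in a small minority of co-transformants: BEAF-32B with Pbro does so in one of every ten or twenty. Three colonies would overlook even the higher rate nearly three quarters of the time. Repinning those colonies adds no independent transformants, and mixing colonies in a well conceals how many respond.

Begin with the likeliest full-length subunit. Test its count against the controls with Fisher's exact test, and enlarge the sample if a slight excess is not significant. Where a minority exceeds background, the first approach to try is recording the responding fraction of 50–100 colonies for every pair. Verify rare responders by retransformation and pull-down.

Whether these subunits share the low rate is for the array to show. Growth at nearly every position, with clean controls, would justify dropping to a few colonies for that pair. Otherwise, keep the large allotment before excluding it.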